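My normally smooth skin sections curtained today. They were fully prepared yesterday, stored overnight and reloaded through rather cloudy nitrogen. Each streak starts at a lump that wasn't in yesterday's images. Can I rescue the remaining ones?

Yes, probably, provided they still have thickness to spare. The lumps are almost certainly ice from the cloudy nitrogen. Each one shields the material behind it from the beam, so remove them before thinning further.

1. Survey every section by low-dose SEM and a quick ion image at about 10 pA, comparing with yesterday. Ice on the leading edge matters most. Mill any clean sections first, and test the rescue on your least valuable one.

2. If there are only a few lumps, shift or narrow the milling window to avoid them. This is the safest option.

3. Remove isolated lumps with small patterns at 30 to 100 pA, checking frequently and stopping before you cut into the platinum. If possible, tilt so that the beam misses the section behind.

4. For widespread loose frost, unload and rinse the grid gently in fresh, clear liquid nitrogen. This can dislodge weakly attached sections, so inspect the attachments first.

5. Where ice is stuck fast or the coat is damaged, trim the leading face back to smooth material and recoat as usual. Don't coat over the lumps, because the platinum will preserve their shape.

6. Thin normally, inspecting at about 1 µm while there's still room to correct streaks, and finish at 30 to 50 pA.

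Shallow curtains on today's sections may polish out if roughly 400 nm or more remains. Anything already at final thickness is better taken to the TEM as it is, collecting between the streaks. I wouldn't try subliming the ice, since warming risks devitrifying the tissue.

Next time, use freshly decanted nitrogen in dry dewars, keep them covered, wear a mask and replace the liquid as soon as it clouds. If you need an overnight break, leave the final face trim and coating until after reloading, so that the trim removes any ice on that edge.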